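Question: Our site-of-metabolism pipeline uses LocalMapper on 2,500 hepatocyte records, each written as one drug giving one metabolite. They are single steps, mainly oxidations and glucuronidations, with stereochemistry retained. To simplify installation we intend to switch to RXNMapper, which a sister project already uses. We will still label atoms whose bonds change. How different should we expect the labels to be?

Best answer: One molecule in and a larger one out means that part of the output has no recorded origin. Tools that agree on complete inputs can diverge on incomplete ones, since each has its own way of handling the remainder, and one way is to reuse something that never moved.

For you, the remainder is the added oxygen or sugar. Mapping a drug atom into either would create fictitious bond changes, so the switch could make your compounds seem to have extra metabolic soft spots.

Expect worse labels. On unbalanced pairs, LocalMapper and plain maximum common substructure (MCS) alignment each get about two in three exactly right, while RXNMapper gets about one in two. It also returns partly correct labels about three times as often as MCS. Reuse of existing atoms is the probable cause, although its contribution has not been measured and the ranking comes from a single database.

Keep LocalMapper, or simplify by moving to MCS. Test any replacement on about 140 random, expert-labelled records, with exact, partial and neighbour-only matches in separate columns. An any-overlap score could make the downgrade look like an improvement.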